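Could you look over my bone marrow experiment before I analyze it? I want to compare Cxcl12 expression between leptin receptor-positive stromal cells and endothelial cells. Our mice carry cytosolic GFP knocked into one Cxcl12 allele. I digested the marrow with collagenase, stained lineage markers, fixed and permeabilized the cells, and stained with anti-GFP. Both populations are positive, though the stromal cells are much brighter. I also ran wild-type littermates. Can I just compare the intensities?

Yes, the ordinary comparison will work. Staining after permeabilization becomes misleading when the target is secreted and can settle on other cells. An antibody to CXCL12 itself would see both the internal pool and chemokine held on receptors or heparan sulfate, and you would need to measure the surface contribution separately. Your antibody recognizes GFP, which stays in the cytosol of the cell that made it. A cell coated with its neighbor's CXCL12 gains no GFP signal, so an extra surface stain is unnecessary.

Gate single cells and your two populations as usual. For each population, subtract the median intensity of the matching wild-type cells from that of the reporter cells, which accounts for autofluorescence and nonspecific antibody binding. Use those same controls to set the positive gates. Then compare corrected medians and positive percentages, pairing the populations within each mouse and treating mice as the replicates.

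Describe the outcome as Cxcl12 reporter expression, since GFP reflects activity at the locus rather than the amount of chemokine released.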